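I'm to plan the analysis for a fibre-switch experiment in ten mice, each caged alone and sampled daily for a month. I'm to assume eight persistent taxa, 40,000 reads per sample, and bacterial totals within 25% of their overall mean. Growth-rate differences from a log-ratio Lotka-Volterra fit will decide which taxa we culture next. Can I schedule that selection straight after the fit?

Cage mates swapping microbes would be the obvious objection, but these animals live alone.

What makes me pause is that I'll be interpreting coefficients from a model with one quantity frozen, the total load. Freeze something that really moves, and the remaining terms must cover for it. With big load swings, growth rates can part company entirely with absolute estimates, probably because they're the intercepts. The interactions that load multiplies do better, and perturbation effects best.

How big is big? The warning comes at a mean-scaled variance near 1. My scaled totals lie between 0.75 and 1.25, so their variance can't exceed about 0.06. That is comfortably where the two fits agree, growth rates included.

So I'll choose the steadiest taxon as reference, tune the ridge penalties on held-out mice, and rank the growth differences as usual. Selection can go on the calendar directly afterwards.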